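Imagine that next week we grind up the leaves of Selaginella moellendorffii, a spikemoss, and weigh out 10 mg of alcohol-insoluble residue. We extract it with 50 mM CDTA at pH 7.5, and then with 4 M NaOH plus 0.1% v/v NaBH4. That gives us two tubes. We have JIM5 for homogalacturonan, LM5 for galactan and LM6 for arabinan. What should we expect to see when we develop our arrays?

Many of you will predict dark spots from the first tube, because CDTA releases pectin more readily in most land plants. With this plant, be ready for the second tube to supply most of the signal for all three antibodies. If you tested only the first, you could walk away believing these leaves had hardly any pectin.

Why does it happen? We don't know. Perhaps the pectin is tied into the wall differently, or perhaps CDTA has trouble getting in.

Now, someone will object that sodium hydroxide removes methyl esters, so JIM5 should stop working. The esters do come off, and JIM5 binds this extract anyway. Don't count on that in every plant, though. Trying LM19 next to it is a useful check, because LM19 sees unesterified homogalacturonan.

And please don't take a dark spot to mean that we recovered everything. Most of the pectic sugars can still be sitting in the pellet, so save it for a galacturonic acid assay.

When you draw up your arrays, then, give both tubes all three pectin antibodies.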